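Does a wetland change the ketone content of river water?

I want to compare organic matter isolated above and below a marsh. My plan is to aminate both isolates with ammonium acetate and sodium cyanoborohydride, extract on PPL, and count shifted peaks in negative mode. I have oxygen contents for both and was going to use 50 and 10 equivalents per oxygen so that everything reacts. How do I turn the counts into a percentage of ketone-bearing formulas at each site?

Best answer: Settle the dose first, because your percentages depend on it. In Suwannee River organic matter, 50/10 can leave about half the nitrogen-containing signal that 10/2 gives, for reasons still unknown. Your isolates may or may not behave that way, and unequal losses could pass for a marsh effect.

Start at 10/2 and test each isolate once, with 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10. Include a 10/2 pair brought to 50/10 right before cleanup. Acidify in a hood, since hydrogen cyanide can form, and note the pH before loading. Compare nitrogen-containing signal and extracted nitrogen per carbon.

If 50/10 does no worse, choose the lowest dose giving full signal. If it falls along with the topped-up pair, try desalting or fixing the pH and repeat. If it falls alone, remain near 10/2.

Then count precursors with a partner 1.0316 Da higher whose product-to-precursor ratio beats the reagent-free control by about 1.5–1.8 times, tuning that factor on control replicates. Divide by all precursors examined, and report each site's percentage as a lower bound.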